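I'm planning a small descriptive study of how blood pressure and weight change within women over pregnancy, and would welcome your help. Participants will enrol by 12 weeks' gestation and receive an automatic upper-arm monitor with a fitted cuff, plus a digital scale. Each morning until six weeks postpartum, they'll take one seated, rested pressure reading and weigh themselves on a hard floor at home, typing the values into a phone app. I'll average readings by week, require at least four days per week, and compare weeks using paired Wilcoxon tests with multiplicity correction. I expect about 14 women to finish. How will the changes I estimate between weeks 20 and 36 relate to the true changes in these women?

Your estimates should track the true changes in these women's morning blood pressure and weight. Each woman is her own control, using the same equipment at the same time of day, so fixed device offsets cancel.

The main doubt is whether single, self-entered readings are too noisy. If systolic pressure varies by roughly 7 mmHg from day to day, averaging four to seven readings leaves about 4 to 5 mmHg of error in one woman's change, but only a little over 1 mmHg in the mean for 14 women. Weight fluctuations of roughly half a kilogram are small beside a likely gain of 6 to 8 kg. Large typing slips are easy to spot, and small ones have no reason to favour either week.

The straightforward reading therefore holds: expect essentially unbiased estimates, with weight gain clearly resolved and the mean pressure change, probably a rise of several mmHg, known to within roughly 2 to 3 mmHg. Report the paired changes with confidence intervals, since a real, modest rise may miss significance after multiplicity correction.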